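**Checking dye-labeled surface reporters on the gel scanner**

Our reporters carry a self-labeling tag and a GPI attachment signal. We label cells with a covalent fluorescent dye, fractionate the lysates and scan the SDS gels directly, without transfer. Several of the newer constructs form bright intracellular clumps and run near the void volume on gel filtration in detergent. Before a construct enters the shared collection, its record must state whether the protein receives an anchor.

Clumped reporters can stay in the aqueous phase of a Triton X-114 separation even when anchored, probably because the lipid is covered. This happens in the tube, so it misleads a scanner just as it would a blot.

1. Prepare PBS containing 2% Triton X-114 (A) or 0.1% (B). Extract one labeled 35-mm well in 400 µL A on ice for 30 minutes, then clear for 2 minutes at 16,000 × g and 4°C. Cold keeps the extract in one phase.
2. Set some aside for native separation, which will reveal whether denaturation changes the distribution.
3. **Unfold before separating.** In each of two tubes, hold 120 µL extract with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. This lets otherwise aqueous, anchored molecules enter the detergent.
4. Add 150 µL A and 1,000 µL B. Give the tubes 10 minutes at 37°C and 10 minutes at 21,000 × g, unchilled, to collect the detergent.
5. **Remove all the upper liquid before adding enzyme.** It contains about 0.5 M guanidine, enough to give a false negative. Bring the 50 µL droplet to 600 µL with B and chill until clear, leaving about 0.04 M.
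6. Give one tube 8 U phosphatidylinositol-specific phospholipase C, and leave both for 2.5 hours at room temperature. The pair is needed because transmembrane proteins also favor detergent.
7. Repeat the warming and spin. Precipitate each phase with methanol/chloroform, using 30 µg BSA to aid recovery, then boil in SDS buffer and run equal proportions. Score enzyme-dependent loss of the fluorescent detergent band as anchoring.
8. Blot a parallel gel for an endogenous anchored protein. If it has not moved, add a wash and check the enzyme.

These conditions have had little testing, and the enzyme's guanidine limit is not established. Check that your dye survives the treatment, and record anchoring without a percentage.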